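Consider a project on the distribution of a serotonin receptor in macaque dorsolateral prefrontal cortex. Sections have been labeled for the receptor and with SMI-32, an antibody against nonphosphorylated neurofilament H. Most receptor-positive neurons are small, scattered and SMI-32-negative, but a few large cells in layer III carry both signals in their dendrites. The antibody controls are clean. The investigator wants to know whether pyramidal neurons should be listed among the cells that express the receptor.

The customary reading counts SMI-32 overlap as pyramidal expression, but this antibody also labels some large multipolar neurons that are probably interneurons. Though uncommon, they could supply every double-labeled cell. Clean controls cannot exclude them, because their staining is real.

Record "large SMI-32-positive neurons of undetermined type," and withhold even "putatively pyramidal" until two checks are complete. First, trace the dendrites to their somata in confocal stacks. Require a pyramidal soma with a dominant apical dendrite directed toward the pia. Several comparable radiating dendrites indicate a multipolar cell. Second, stain the same area for the receptor and neurogranin, keeping the receptor antibody and protocol unchanged. True pyramidal expression should reappear with this independent marker.

Write "pyramidal" when both checks support it. Multipolar shape without neurogranin overlap warrants "multipolar neurons, probably interneurons," while disagreement leaves the matter unresolved. Reserve "GABAergic" for direct labeling, such as GAD67.

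The evidence for this error is qualitative and limited to one receptor, so let these checks decide for each new target.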